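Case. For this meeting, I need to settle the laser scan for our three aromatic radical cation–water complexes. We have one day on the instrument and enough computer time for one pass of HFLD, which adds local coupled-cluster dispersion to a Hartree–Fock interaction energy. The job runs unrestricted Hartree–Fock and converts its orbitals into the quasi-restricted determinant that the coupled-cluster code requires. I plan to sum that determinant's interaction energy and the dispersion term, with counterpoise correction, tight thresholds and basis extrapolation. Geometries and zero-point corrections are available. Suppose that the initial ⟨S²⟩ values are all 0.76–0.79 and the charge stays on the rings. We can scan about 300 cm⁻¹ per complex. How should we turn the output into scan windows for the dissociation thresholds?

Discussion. The arithmetic is to add dispersion to the reference interaction energy, include fragment relaxation, reverse the sign and subtract the zero-point increase on binding. The question is whether the result lands within about 150 cm⁻¹ of the threshold.

Charge staying on the rings argues against a wrong dissociation limit, and your counterpoise correction, thresholds and extrapolation cover the main numerical errors. The spin values exclude severe contamination. What remains unmeasured is whether converting the orbitals leaves the interaction energy unchanged.

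Suppose it doesn't. The quasi-restricted determinant is constructed from the unrestricted solution without being reoptimised, so it loses spin polarisation and lies higher in energy. Even with ⟨S²⟩ near 0.77, that penalty can plausibly reach a thousand wavenumbers or more. Full coupled cluster largely repairs it through single excitations and other correlation, but HFLD retains only the dispersion between fragments. Any difference in penalty between complex and bare cation therefore goes straight into your binding energy.

Cancellation is the argument for your plan, since the radical stays on the same ring. Yet water polarises that ring, and a change of only a tenth in such a penalty could use most of your margin. The unrestricted energies have their own imperfect cancellation, but they are variationally optimised and only mildly contaminated. I consider them the safer reference, though the difference may prove small.

I would therefore take the unrestricted energies already printed for the complex and counterpoise fragments, and add the HFLD dispersion to that interaction energy. This needs no further computing. Apply the relaxation and zero-point terms, then set provisional windows 150 cm⁻¹ either side, subtracting any known initial excitation to get photon energies.

I am only moderately confident of that choice, and less confident of the absolute accuracy, because Hartree–Fock overestimates water's dipole and may overbind all three. Start with the complex whose two reference interaction energies agree best, and use its observed onset to shift the other windows. If it already dissociates at the bottom of its window, move downward before spending the rest of that scan.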